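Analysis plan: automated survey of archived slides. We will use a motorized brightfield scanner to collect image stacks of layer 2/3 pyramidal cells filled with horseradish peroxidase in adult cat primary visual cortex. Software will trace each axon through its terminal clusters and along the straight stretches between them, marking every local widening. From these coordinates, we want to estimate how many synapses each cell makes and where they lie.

Each detection will be labeled as belonging to a cluster or a linking stretch. We will then estimate synapses as cluster detections × 1 plus linking detections × 0.55, reporting both terms.

The software recognizes only shape. Nearly all cluster boutons are synaptic, but almost half of the widenings on links hold mitochondria without vesicles, so accepting every detection would inflate linking synapses about 1.8-fold. Because 0.55 rests on little material and probably depends on the detection threshold, we will check a sample of detections by serial electron microscopy.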